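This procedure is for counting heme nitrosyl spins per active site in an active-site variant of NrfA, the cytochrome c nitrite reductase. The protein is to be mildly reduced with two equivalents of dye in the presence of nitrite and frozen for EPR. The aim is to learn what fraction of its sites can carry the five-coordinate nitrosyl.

1. Combine 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate anaerobically at pH 7. Avoid reduced methyl viologen, which can drive the reaction through to ammonium.
2. Incubate for 30 minutes, but do not freeze yet. The five-coordinate nitrosyl builds slowly, and a count made now can miss half or more of the sites able to carry it.
3. **Add the NO donor DEANO to 1.8 mM (30 equivalents) and incubate for another 60 minutes.** This step matters most. In the variant for which the effect is known, it increases the signal two- to threefold and fills nearly every site.
4. Freeze, and record at 100 K with nonsaturating power, because saturation distorts the count.
5. Compare the double integral with those of 100 and 200 µM Cu-EDTA standards to obtain the spin concentration. Divide by the active-site concentration for approximate occupancy.

Report the count from the donor-treated, 90-minute sample, and state the treatment beside it.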